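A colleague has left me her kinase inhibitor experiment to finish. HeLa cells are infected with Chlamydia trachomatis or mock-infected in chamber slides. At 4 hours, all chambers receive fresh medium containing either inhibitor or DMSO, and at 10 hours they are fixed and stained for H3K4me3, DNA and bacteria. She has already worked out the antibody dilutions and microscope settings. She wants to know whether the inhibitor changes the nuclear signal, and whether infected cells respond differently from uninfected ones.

I pause over medium changes in this system when the target is late hypermethylation. Feeding at about 24 hours weakens that phenotype at 48 hours, possibly by replenishing demethylase cofactors, and it takes untouched wells to notice. For such work I would add the drug to the old medium.

These slides are fixed at 10 hours, though. The medium being removed is only a few hours old, the bacteria have barely begun to multiply, and the experiment ends long before hypermethylation becomes common. There is no late phenotype here for feeding to shrink, so her protocol stands, with refreshed DMSO chambers as the right control.

I will give every chamber an equal volume of warm medium with matched solvent and fix on schedule. Then I will measure individual nuclei, keeping bacterial DNA out of the masks, and compare inhibitor with DMSO within the infected and mock groups. Comparing those two effects answers her second question. The bacterial stain will show whether treated and control chambers were similarly infected.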